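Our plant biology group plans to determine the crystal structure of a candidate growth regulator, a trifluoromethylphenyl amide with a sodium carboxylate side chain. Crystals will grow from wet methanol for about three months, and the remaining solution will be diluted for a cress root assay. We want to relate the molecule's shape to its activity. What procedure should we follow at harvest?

1. **Keep the mother liquor, spare crystals and some original powder.** A related urea carboxylate turns its aryl CF₃ into COOH during weeks of crystallisation from aqueous ethanol. My own view is that this is hydrolysis. Our amide has a different linker and solvent and might survive, but it is similar enough to deserve checking.

2. **Wash a crystal and dissolve it just before analysis.** Washing prevents adhering liquor from being mistaken for the crystal's contents.

3. **Compare all three samples by high-resolution negative electrospray.** This is the decisive step. Search for a new ion 23.998 Da below the parent anion, corresponding to COOH in place of CF₃. The powder shows what you started with. Base the structure on the crystal's spectrum, because solid and liquor need not agree.

4. **If the crystal has the lighter ion, try carboxyl first.** Delete the terminal atoms and calculate a difference map. Carboxyl gives two peaks about 123° apart at a planar carbon. CF₃ gives three about 106° apart at 1.33 Å, or a ring when disordered. Reserve split fluorines for crystals shown to retain CF₃, since restraints can hold them on oxygen density and produce the wrong molecule.

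5. **Review hydrogens and charges after assigning oxygens.** Bonds near 1.21 and 1.31 Å indicate an acid, while two near 1.25 Å indicate a carboxylate. The total charge must balance the sodium content.

6. **Regrow if the parent is lost.** Faster growth from fresh powder in dry solvent is a reasonable first attempt. Analyse the new crop to see whether it worked.

7. **Check the solution's purity before the assay.** Otherwise, a product's effect on roots could be credited to the candidate. Dose the cress with the old solution only if it is pure parent, and otherwise make a fresh one from verified powder.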